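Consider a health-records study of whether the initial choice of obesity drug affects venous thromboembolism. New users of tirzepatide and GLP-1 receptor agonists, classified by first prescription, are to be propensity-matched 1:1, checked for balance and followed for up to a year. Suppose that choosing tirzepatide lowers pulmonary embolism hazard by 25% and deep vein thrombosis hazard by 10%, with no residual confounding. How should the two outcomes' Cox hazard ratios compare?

The first thing I would check is whether the analysis estimates the effect you have specified. People stop these drugs and switch between them, which can dilute a comparison of sustained treatment. However, your 25% and 10% reductions are effects of the initial choice, so they already include later switching and stopping. Classifying by first prescription targets exactly that quantity, and there is no further dilution to apply.

Next, the outcomes overlap, since many emboli arise from leg thrombi and some patients receive both diagnoses. This correlates the estimates, but does not force them to be equal. Provided each outcome has its own Cox model, and follow-up for one is not stopped at the other, each model estimates its own hazard ratio. Coding errors could blur the difference, but erasing it would take extensive mixing of the two diagnoses, which nothing here suggests.

Finally, a hazard ratio in a matched population can differ from the effect in an individual, because susceptible patients leave the risk set sooner in the higher-risk arm. That matters when events are common. Here the one-year risk is probably around 1% or less, as a rough estimate, so the distortion should be tiny beside the gap between 0.75 and 0.90.

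You should therefore expect a hazard ratio of about 0.75 for pulmonary embolism and about 0.90 for deep vein thrombosis, comparing tirzepatide with GLP-1 receptor agonists. Both favour tirzepatide, with the embolism estimate further below 1 and a ratio between them of about 0.83. The smaller effect needs roughly seven times as many events for the same power, so its confidence interval could include 1 even though the benefit is real. To claim that the effects differ, estimate their ratio directly, for example by bootstrapping matched pairs.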